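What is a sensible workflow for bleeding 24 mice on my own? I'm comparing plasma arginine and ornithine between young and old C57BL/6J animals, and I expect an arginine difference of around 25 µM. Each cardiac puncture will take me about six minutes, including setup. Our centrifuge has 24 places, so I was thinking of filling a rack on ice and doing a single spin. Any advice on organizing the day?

Spin each tube as you draw it, even though that makes the day longer. Your first sample would otherwise wait more than two hours, and ice doesn't reliably protect this measurement. Some mouse blood kept that way gives less than 20 µM arginine and more than 150 µM ornithine, whereas promptly handled plasma from fasted mice of your strain averages roughly 70–115 µM arginine. The wait is the likely culprit, and a drop that large would swamp your age effect.

Use EDTA tubes, centrifuge immediately, quick-freeze the plasma and move it to −80°C. Follow all of that, and you can expect to avoid the extreme readings. You can still assay everything on one day.

If you really need batches, even small ones, try them out first. Take several young and several old mice and split each draw. Spin half right away and half after your longest wait on ice, noting any hemolysis. Freeze each plasma as it comes off and measure them in one run. Only some tubes may suffer, so look at each mouse separately, and batch only if every pair's gap is small compared with 25 µM.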